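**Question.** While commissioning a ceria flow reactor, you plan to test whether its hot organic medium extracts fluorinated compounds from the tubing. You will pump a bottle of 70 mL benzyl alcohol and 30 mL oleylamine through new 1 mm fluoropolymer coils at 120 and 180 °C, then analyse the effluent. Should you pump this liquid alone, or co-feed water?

**Model answer.** A single liquid in a hot, narrow line raises the possibility of blockage, but that requires something to deposit. During ceria synthesis, cerium acetate supplies the solid, and the mixture clogs when pumped alone. Co-fed water is then allowed to boil, and its steam probably keeps the droplets moving.

This bottle contains no cerium salt, and the coils are new, so no oxide can form. Both components also remain below their boiling points. Water would only add a second phase to the analysis. Pump the liquid alone, cool it, collect it in a vented vessel in the hood, and compare it with an unpumped portion.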